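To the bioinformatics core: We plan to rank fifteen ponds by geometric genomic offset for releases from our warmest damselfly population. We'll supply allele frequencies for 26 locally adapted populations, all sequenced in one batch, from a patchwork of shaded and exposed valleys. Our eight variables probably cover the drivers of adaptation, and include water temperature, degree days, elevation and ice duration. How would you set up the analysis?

The usual concern is that sequencing batches will masquerade as population differences, but you have only one batch. We are more concerned that several predictors carry much the same information, with few populations to tell them apart. A model given them all at once can trade a large positive coefficient on one against a negative coefficient on another, and still fit well.

Here, four variables largely describe warmth. Errors in their coefficients would probably inflate offsets unevenly among ponds, so you could pass over a good one. In patchy country, a joint fit can rank sites worse than plain environmental distance. Separate fits count shared effects repeatedly, yet can lose less accuracy, although that advantage rests on simulation alone.

We would therefore standardize the variables, apply that scaling to the ponds, and fit one latent factor mixed model per variable, keeping all L SNPs that pass quality and frequency filters. The eight coefficient vectors become the columns of a matrix B. For each pond's environmental differences from the source, d, we'll compute dᵀBᵀBd/L and list the lowest offsets first.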